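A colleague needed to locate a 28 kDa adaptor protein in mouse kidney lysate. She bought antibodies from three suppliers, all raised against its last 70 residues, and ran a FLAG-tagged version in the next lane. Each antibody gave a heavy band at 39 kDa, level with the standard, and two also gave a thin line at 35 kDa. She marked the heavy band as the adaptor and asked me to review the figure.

The label is premature. Antibodies raised against the same residues can share a strong off-target, whoever sells them. FLAG can also slow migration more than its mass predicts, bringing the standard level with that off-target. The thin lower line could be the adaptor, so test each band separately. Add an N-terminal antibody, run untagged protein as the position reference, and probe equally loaded control and verified knockout or knockdown lysates with every antibody. Label the band that follows depletion, appears with antibodies to both ends and matches the untagged protein. Until then, report only apparent sizes.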